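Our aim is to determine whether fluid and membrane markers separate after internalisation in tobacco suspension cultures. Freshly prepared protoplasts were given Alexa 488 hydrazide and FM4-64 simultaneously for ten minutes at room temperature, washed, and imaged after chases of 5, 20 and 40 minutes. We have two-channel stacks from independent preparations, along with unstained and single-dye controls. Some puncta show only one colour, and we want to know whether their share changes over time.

The existing warm-pulse images will be analysed as collected. Such pulses can mislead in intact plant cells, where the wall may hold back one dye longer than the other and create the appearance of sorting. Joint loading on ice addresses that delay. Fresh protoplasts have no wall, however, so both markers reach the plasma membrane essentially at once, and a cold-loading series is unnecessary.

Detection thresholds will be set from unstained samples, and bleed-through will be corrected from single-dye samples. After checking channel alignment, we will exclude the plasma membrane and identify puncta independently in each channel.

For every protoplast, we will calculate the fraction of Alexa-positive puncta that also contain FM4-64. Intensity correlation will be reported separately, since compartments can contain both markers in varying ratios. Chase times will be compared using preparations as the biological replicates.

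A reproducible decline in the fraction, with signals comfortably above detection limits, will be read as support for separation after uptake. A steady fraction will be reported as no detectable further separation over this interval.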